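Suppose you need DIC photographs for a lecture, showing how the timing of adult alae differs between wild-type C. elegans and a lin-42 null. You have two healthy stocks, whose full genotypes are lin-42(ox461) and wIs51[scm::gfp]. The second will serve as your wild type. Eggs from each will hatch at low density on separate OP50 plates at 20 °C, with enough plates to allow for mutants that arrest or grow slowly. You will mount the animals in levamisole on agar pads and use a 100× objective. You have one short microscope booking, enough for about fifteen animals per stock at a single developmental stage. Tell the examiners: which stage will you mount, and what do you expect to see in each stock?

Wild-type seam cells make adult alae during the fourth molt, and losing lin-42 should bring that forward to the third. Young adults of both stocks would therefore have alae, and L3 larvae of neither would. The useful interval lies after the third molt and well before the fourth.

Your wild type carries a transgene, so I would first ask whether that changes the cuticle. It marks seam nuclei with GFP, and the full genotype includes no roller marker to twist the body. I see no reason for it to shift the timing.

The plates could mislead you if they produced dauers, which have alae of their own, and lin-42 mutants enter dauer more readily. Low density, ample OP50 and 20 °C make that unlikely, and a thin dauer with a tiny gonad is easy to recognize. Levamisole contracts muscle as it immobilizes, which can wrinkle the cuticle, but those folds should run mostly across the body. Alae are fine parallel ridges running lengthwise over the seam. The pad and coverslip help here, since worms usually lie on their sides with one seam facing the objective.

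Slow growth matters more, because mutants of the same age may be a stage behind. Your spare plates let you choose by anatomy and pass over arrested animals. The mutants can also shed poorly, leaving old cuticle over the surface you want, which is a reason to be selective before the booking starts.

I would mount early L4 animals from both stocks. Expect no alae in wIs51, and precocious alae in most lin-42 animals, possibly faint or in patches. Match the stage by gonad arms that have just turned back, since the mutant vulva may itself run early, and choose animals that have shed their L3 cuticle. I am very confident about the wild type and fairly confident that fifteen mutants will give you a good photograph, though less sure that the ridges will run the full length.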